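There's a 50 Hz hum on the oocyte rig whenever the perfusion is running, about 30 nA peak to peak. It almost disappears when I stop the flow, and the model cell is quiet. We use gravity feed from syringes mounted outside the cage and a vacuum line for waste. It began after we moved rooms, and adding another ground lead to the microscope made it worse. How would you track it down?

My best bet is that the saline in your perfusion lines is carrying mains pickup into the cage from something in the new room. The extra microscope lead probably added a ground loop, so remove it and ground the cage, microscope and manipulators once each to a common point.

With the bath filled and solution flowing, watch the trace and briefly lift the suction tip clear, taking care not to overflow. If the hum vanishes, the waste line is responsible. Bring the trap inside the cage and let the tip sip air and liquid from a separate well, which breaks the conducting column.

If it persists, suspect the inflow. Move the syringes inside, or wrap them and the tubing in foil grounded to your common point. A drip chamber near the bath also interrupts the electrical path.

Next, rechloride the bath electrodes and replace any agar bridges, since a high resistance there magnifies pickup and the model cell bypasses them. Clean and dry beneath the chamber too, because salt creep can create a second ground.

If some hum remains, unplug nearby lamps and power supplies one at a time, and run the rig from one outlet. Gravity drainage into an insulated beaker inside the cage is a good fallback. For slow currents, a notch filter will tide you over.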